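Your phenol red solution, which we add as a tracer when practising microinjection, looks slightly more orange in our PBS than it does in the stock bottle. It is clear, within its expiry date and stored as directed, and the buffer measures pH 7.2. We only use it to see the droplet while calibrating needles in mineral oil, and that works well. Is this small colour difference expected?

Yes, that is expected. Phenol red is a pH indicator that shifts from yellow at about pH 6.8 to pinkish red at about 8.2, so an orange-red shade is right for PBS at pH 7.2. The stock looks deeper red because it is more concentrated and may be at a slightly higher pH.

The shade has no effect on droplet size or your calibration, so you can carry on using it as you are. If you ever want more contrast for very small droplets, a final concentration of about 0.05 to 0.1% viewed against a white background usually shows up well.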